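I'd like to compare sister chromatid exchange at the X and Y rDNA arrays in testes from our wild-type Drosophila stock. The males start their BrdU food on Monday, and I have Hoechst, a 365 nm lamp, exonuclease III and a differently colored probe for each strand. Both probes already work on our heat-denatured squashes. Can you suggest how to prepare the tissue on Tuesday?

The customary choice is 45% acetic acid/2.2% formaldehyde, but even brief exposure can injure DNA and yield hybridization unrelated to BrdU. Your heat-denatured slides tolerate this because both strands are meant to be accessible. Here it could put color on the wrong sister at either array.

On Tuesday, give the testes 4–5 minutes in 13% acetic acid/4% formaldehyde before squashing. Support for this mixture is practical and unquantified, so confirm that identically treated testes from plain food stay dark. If they don't, try a weaker acid concentration before counting.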